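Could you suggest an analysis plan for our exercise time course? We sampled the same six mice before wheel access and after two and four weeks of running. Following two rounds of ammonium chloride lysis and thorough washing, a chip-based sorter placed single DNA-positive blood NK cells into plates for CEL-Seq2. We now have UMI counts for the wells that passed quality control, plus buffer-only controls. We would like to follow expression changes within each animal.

Your paired design handles differences between mice, but each bleed can leave a different amount of red-cell carryover. Reticulocytes lack nuclei and can accompany an NK cell through a DNA gate. UMIs will not remove their globin transcripts, which are real molecules. Be prepared for a large minority of wells to be affected, some heavily.

Start by giving each well the mean of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note its globin fraction. Plot histograms of that score and the individual genes. Distinct peaks point towards co-sorted cells, while a flat background also found in buffer controls points towards ambient RNA. Split at the valleys, or leave the score continuous if there are none.

Retain recognisable NK cells with enough non-globin UMIs, then model expression on time point, mouse and globin tier. Compare tier frequencies across animals, plates and bleeds, and make sure clusters do not track them. How much adjustment helps is uncertain, so see whether the time trends hold in globin-free wells alone.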